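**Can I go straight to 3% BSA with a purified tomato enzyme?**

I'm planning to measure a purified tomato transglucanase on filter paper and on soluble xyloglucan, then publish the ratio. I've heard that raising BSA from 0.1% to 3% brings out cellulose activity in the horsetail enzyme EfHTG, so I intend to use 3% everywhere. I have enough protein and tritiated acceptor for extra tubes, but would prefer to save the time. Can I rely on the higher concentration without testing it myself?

**Best answer**

No. The benefit is known for EfHTG as Pichia culture filtrate, acting on untreated or alkali-treated paper. It hasn't been established for other transglucanases or for purified protein, and yours differs in both respects. Even for EfHTG, 3% is a working level and not a demonstrated optimum.

You are right not to rely on 0.1% alone. If your enzyme behaves similarly, that concentration would suppress the paper result while leaving xyloglucan much the same, and readers would take the low ratio for donor preference. One overnight experiment will tell you.

1. Use a single enzyme batch and a single stock of paper. Keep any alkali pretreatment identical, as it can alter activity substantially.
2. Prepare 20 µl reactions with enzyme, 0.1 M sodium succinate (pH 5.5), 0.4–1.0 kBq of tritiated xyloglucan oligosaccharide, and BSA at either 0.1% or 3% (w/v).
3. For cellulose, pipette the reaction onto 20 mg of paper. For the soluble donor, include 0.5% xyloglucan in the mixture.
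4. Make three replicates of all four combinations, plus heat-inactivated blanks for each, and leave them for 24 hours at 20 °C.
5. Wash away free acceptor, count the products and subtract the blanks. Divide the paper mean by the xyloglucan mean separately for each BSA level.

Look at the individual activities as well as the ratios. If extra BSA helps only on paper, test a range of concentrations and try the lowest that comes near the top of the curve. If it helps on both donors, test that range on both, since two activities can rise together without changing their ratio. If it does nothing for paper, return to 0.1% and turn your attention to whether the enzyme can reach the cellulose.

Using 3% throughout is the fallback for someone who cannot run the comparison. You have the materials, so run it, use the resulting concentration for both donors and publish it with the ratio.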